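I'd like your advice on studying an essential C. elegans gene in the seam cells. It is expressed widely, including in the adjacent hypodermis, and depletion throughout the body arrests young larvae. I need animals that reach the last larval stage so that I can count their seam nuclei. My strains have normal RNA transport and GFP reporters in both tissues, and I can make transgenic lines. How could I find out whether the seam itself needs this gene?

Feeding RNA interference would act systemically and arrest your larvae, so express a hairpin from the srf-3a first intron fused to a minimal pes-10 promoter. Follow it with an outron (a trans-spliced leader), a few hundred exonic base pairs, srf-3a intron 5, the inverted fragment and the p10 3′UTR. Against C. elegans nath-10, another essential gene, this driver changes seam number without killing larvae. Against GFP, expect it to erase seam signal in about half of carriers and strongly reduce it in another third.

Survival doesn't establish that silencing stays in the seam, and labs have reached different answers about spread. Pilot a GFP hairpin in your present strains, ideally with single-copy reporters. Compare both tissues in red co-marked carriers and non-carrier siblings, using one stage and one unsaturated exposure.

Remake lines whose seam stays bright. If the hypodermis fades too, retest in a sid-1 mutant to block import. Adopt that background if only the hypodermis recovers, and otherwise verify the driver or lower its dose.

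Once silencing is confined, target your gene, confirm undiminished hypodermal transcripts by single-molecule fluorescence in situ hybridization, and count seam nuclei in carriers and non-carriers.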